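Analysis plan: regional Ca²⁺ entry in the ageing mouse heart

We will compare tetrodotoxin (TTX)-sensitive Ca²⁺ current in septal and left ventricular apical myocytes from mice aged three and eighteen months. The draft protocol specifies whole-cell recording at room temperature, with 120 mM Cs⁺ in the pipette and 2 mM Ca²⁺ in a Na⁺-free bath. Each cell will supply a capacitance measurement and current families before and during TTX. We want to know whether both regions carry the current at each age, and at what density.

The draft pairs internal Cs⁺ with a Na⁺-free bath, and this must change before recording begins. Cs⁺ leaves through Na⁺ channels while Ca²⁺ enters, and TTX stops both movements. Their sum therefore survives subtraction. In the apex, where the Ca²⁺ current is smaller, efflux can conceal it entirely.

1. All groups will be recorded with impermeant N-methyl-D-glucamine (NMDG⁺) replacing Cs⁺. The pipette will contain 150 mM NMDG, 4 mM Mg-ATP and 5 mM EGTA, adjusted to pH 7.3 with nearly equimolar HCl. Tris base will correct any overshoot. No salt or titrant may introduce Cs⁺, K⁺ or Na⁺. Osmolality will be measured and set slightly below that of the bath.

2. The common bath will contain 150 mM NMDG, 2 mM CaCl₂, 1 mM MgCl₂, 10 mM HEPES and 10 mM glucose, adjusted to pH 7.4 with HCl.

3. Cells will be held at −100 mV and stepped from −90 to −25 mV in 5 mV increments, limiting overlap with L-type current.

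4. The series will be repeated in at least 10 µM TTX. Density will be calculated as (control current − current in TTX) / capacitance.

5. Each cell will be inspected before averaging, because opposing currents cancel. Outward difference current or a negative reversal potential will prompt longer dialysis and a check for drift.

6. We will confirm that the inward current disappears with holding at −50 mV and withstands 100 µM Ni²⁺ and 1 µM verapamil.

7. Complete current–voltage curves will be compared across regions and ages.

Evidence for unmasking with NMDG⁺ comes from few cells, so we will verify it in separate apical cells using each pipette solution. Cs⁺ recordings alone will never support a claim of absence, and a regional difference will not be taken as proof of different channel composition.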